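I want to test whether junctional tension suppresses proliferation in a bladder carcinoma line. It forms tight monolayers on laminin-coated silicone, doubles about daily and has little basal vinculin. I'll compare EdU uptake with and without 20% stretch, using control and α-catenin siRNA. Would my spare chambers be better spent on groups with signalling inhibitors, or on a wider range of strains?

Consider what turning up the strain would do: it would drive every load-bearing structure harder at once. Where two of those send contrary instructions, a stronger stimulus needn't separate them, and you can get a flat dose curve from very responsive cells.

Your monolayer bears load at its junctions and on the laminin. In squamous carcinoma, stretch can switch on focal adhesion kinase (FAK), which favours proliferation and probably conceals suppression by the junctions. Scant basal vinculin doesn't exclude this. You might therefore report that tension does nothing at any strain. Whether bladder cells behave this way is open, as findings vary between groups, even in the direction of the junctional effect.

Spend the chambers on an inhibitor, specifically of FAK. Give PF-573228 to static and stretched cells from two hours before the pull to the end of labelling. Begin at 10 µM, then use basal phospho-Tyr925 staining to see whether stretch activates FAK and how little drug will block it. Keep vehicle and drug-only pairs, and put both siRNAs in the drug. If masking applies, the stretched-to-static EdU ratio should be near one in vehicle, lower with inhibitor, and back near one when α-catenin is also depleted.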